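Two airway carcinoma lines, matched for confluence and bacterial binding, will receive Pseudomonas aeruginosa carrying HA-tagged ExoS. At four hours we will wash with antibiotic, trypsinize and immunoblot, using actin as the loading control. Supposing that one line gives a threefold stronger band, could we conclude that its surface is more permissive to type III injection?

The inference converts a whole remainder into the product of a single pathway. That overestimates the pathway whenever something else contributes, especially if the contribution varies between the things compared. Pharmacologists meet this when they equate drug lost from a microsome incubation with drug metabolized. Some disappears without metabolism, in amounts that differ unaccountably between preparations, so each preparation needs its own control.

In this proposal the remainder is whatever survives trypsin, including ExoS within, or released by, bacteria that have entered cells. Uptake could conceivably explain the entire threefold gap, sending the applicants after a surface factor that does not exist. The blot alone would show only more cell-associated ExoS.

Matched binding does not settle the matter, because internalization of this supposedly extracellular organism can vary severalfold between lines. I request separate internal and external counts for each line, in place of any colony total. On parallel slides, stain surface bacteria, fix, permeabilize and stain all bacteria in a different color, scoring roughly 150 cells per condition. If internal counts also differ about threefold in the same direction, uptake is a probable explanation, although an added injection difference is not excluded. If they are similar, the proposed conclusion is reasonable.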